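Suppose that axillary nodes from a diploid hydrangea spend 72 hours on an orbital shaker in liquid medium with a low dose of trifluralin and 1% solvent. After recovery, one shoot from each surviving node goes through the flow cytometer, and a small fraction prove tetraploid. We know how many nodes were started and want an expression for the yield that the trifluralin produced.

Let b be the probability that a starting node gives a tetraploid after shaking in solvent alone. Although poorly known, b can exceed zero even for diploid axillary buds. Let d be the drug's net addition.

With T tetraploids from N treated nodes, T/N estimates b + d, so it cannot isolate d. Identically handled drug-free nodes, also screened by cytometry, give C tetraploids from M nodes, and C/M estimates b. Therefore:

d ≈ T/N − C/M.

Make M similar to N, and credit trifluralin only if the difference's confidence interval lies above zero.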